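Dear colleague,

The inhibitor MG132 is meant to reveal whether the proteasome destroys a protein: block destruction, and the protein should pile up. With long, heavy dosing, however, a protein made from an introduced gene can dwindle, because its messenger RNA declines for reasons nobody knows.

Yeast workers have a similar difficulty. They gauge recycling of the endoplasmic reticulum by the clipping of a fluorescent tag in the vacuole. DTT provokes recycling but probably hampers clipping, so it can seem weaker than it is. Each readout relies on cellular work that the treatment also disturbs. Now consider your proposal.

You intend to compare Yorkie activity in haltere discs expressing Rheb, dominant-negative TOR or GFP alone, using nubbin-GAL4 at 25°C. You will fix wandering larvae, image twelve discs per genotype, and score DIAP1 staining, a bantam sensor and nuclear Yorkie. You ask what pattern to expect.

TOR is as sweeping a treatment as either chemical. DIAP1 abundance, like the blotted protein, depends on both synthesis and loss. Nuclear entry, like delivery to the vacuole, is one stage that need not keep pace with the next. I suspect that Rheb will seem to turn Yorkie off and TOR inhibition to turn it on, and that both impressions will be false.

I take those directions from the wing, since the analogies cannot supply them and halteres may differ. There, high TOR reduces DIAP1 and bantam together, probably bypassing Yorkie, whose activity shows no detectable decline. Low TOR leaves pouch Yorkie more nuclear and less phosphorylated, yet binding less and driving less transcription.

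Please add fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter, and verify in halteres that Yorkie knockdown dims them. If they contradict your stains, measure enhancer occupancy by chromatin immunoprecipitation, with IgG, unrelated-locus and Yorkie-knockdown controls.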